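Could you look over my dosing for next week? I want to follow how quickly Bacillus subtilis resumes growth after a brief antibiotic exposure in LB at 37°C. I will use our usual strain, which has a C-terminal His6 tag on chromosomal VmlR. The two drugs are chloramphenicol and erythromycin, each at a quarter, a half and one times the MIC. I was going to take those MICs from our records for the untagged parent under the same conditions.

Your parent values will serve. Borrowing them goes wrong when resistance to the drug depends on the tagged protein. His6 on VmlR lowers the retapamulin MIC roughly eightfold, for instance, although the MIC of its relative tiamulin stays put. With drugs like those, you would titrate parent, tagged strain and knockout against each compound. You would also compare a partly protected strain's transcript induction with the parent's before trusting it as a reporter.

You are using only chloramphenicol and erythromycin, however, and VmlR protects against neither. There is no protection for the tag to weaken, and the tagged strain has the same MICs as its parent.

Grow independent cultures to exponential phase and split each among your three doses of each drug and a solvent control. Keep the exposure time and starting density constant. Wash out the antibiotic, resuspend in warm LB and follow optical density, comparing each recovery curve with that of the control from the same culture. Go ahead and calculate the dilutions from your records.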